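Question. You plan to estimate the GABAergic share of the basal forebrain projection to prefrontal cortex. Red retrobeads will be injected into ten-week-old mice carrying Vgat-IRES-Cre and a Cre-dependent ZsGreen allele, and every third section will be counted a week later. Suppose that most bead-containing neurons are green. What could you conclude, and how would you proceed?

Model answer. The count treats evidence of past gene activity as evidence of present function. Because excised DNA is not restored, an inherited reporter also includes cells that stopped expressing the driver long ago. Here the cross can mark most cholinergic neurons, many of which project to cortex, inflating the apparent GABAergic share. The result shows only that most traced cells have a history of Cre expression.

Labeling varies between laboratories, so I would test the traced cells for ChAT protein and Vgat RNA. ChAT-Cre crosses in this region are usually no less specific than virus, but Vgat-Cre calls for adult injection. About 30 nl of Cre-dependent AAV, given four weeks beforehand, suits patching these projection neurons. Since virus misses some cells, I would take the numerical share from the Vgat in situ hybridization.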